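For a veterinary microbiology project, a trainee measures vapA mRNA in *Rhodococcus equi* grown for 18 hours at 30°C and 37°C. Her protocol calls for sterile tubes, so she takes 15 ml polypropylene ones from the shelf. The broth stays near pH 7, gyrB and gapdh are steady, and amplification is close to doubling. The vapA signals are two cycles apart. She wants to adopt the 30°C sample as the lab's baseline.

1. How can such a narrow gap arise? Some plastic tubes activate vapA at 30°C, raising its mRNA by several tens of times. The supposed baseline is then already induced. Two cycles means about fourfold, whereas glass cultures should differ on the order of a hundredfold, or roughly seven to eight cycles.

2. What should she change first? She should write "glass" for every growth vessel, including the overnight 30°C starter. She should dilute to an OD600 of 0.1, using 3 ml per loosely capped 16 mm glass tube, and shake three independent cultures at each temperature. After harvesting at matching growth phases, she should use the 30°C glass cultures as her calibrator.

3. Could she simply buy another brand? That would guarantee nothing, because several polymers have this effect and lots of a single product differ. Several tubes from any proposed lot must agree with glass at 30°C, within replicate variation, at equal fill and shaking. The evidence comes from one laboratory, so her own replicates should set the acceptance limits.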